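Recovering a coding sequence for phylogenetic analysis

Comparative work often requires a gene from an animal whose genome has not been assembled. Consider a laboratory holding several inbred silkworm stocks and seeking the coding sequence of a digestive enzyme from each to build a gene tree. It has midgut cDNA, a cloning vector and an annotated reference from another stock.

Most workers would amplify with one UTR primer pair and keep the most frequent clone. That choice can depend on the primer: where a first exon is duplicated, transcripts with unlike 5′ UTRs may amplify very unevenly, even within an inbred stock. Instead, give every stock two reactions at the outset, sharing a reverse primer but using forward primers at separate 5′ UTR sites. Compare about a dozen clones from each. Trace conflicting or recurring alternative sequences to their genomic copies by sequencing the locus and its upstream region before building the tree. Agreement is reassuring, although both primers could miss a divergent copy.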